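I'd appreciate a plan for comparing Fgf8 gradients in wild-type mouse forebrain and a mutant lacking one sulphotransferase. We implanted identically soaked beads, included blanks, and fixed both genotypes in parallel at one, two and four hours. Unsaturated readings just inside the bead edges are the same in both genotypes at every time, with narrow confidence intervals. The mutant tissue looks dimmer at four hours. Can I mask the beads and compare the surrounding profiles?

Yes, you can. A dim late gradient becomes ambiguous when one tissue depletes its beads, as can happen after heparan sulphate is stripped away. Your edge readings agree closely up to and including the endpoint, so the genotypes had comparable sources and the direct comparison is appropriate.

1. Exclude each bead and record mean intensity in successive 10 µm rings, stopping near 200 µm.
2. Remove the corresponding blank-bead background, and express all values relative to the mean first ring of the one-hour wild types.
3. Calculate the area under each explant's curve.
4. Try an exponential and a power law, which are straight on semilog and log-log axes respectively. Keep the one with less patterned residuals and use it for both genotypes.
5. Compare the four-hour areas and slopes, giving confidence intervals and counting each explant once.

A smaller area means less detectable Fgf8 in the mutant tissue, and a steeper slope means that it falls off faster with distance. You can attribute either difference to the tissue without any adjustment for the beads.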